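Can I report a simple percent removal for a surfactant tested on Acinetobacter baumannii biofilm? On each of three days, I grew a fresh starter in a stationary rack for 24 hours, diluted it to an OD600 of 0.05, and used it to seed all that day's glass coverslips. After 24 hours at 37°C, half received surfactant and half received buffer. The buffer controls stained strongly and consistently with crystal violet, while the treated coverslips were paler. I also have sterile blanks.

Subtract the blank, then calculate 100 × (1 − treated/control) from each day's mean readings. Report the average and spread of those three percentages. Starter history causes trouble when shaking leaves the controls with too little biofilm, or when the groups come from differently grown starters, because equal OD does not cancel that effect. Your starters sat in a stationary rack and each supplied both groups, so neither problem applies. The usual calculation is right, and you can report it as the reduction in stained biomass relative to buffer.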